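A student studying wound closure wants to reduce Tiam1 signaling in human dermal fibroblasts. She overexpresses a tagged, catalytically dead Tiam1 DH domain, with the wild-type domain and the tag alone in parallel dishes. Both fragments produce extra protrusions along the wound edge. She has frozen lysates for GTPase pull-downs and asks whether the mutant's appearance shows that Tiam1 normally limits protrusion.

**1. How can both fragments produce the same shape?**

Such results can arise because the DH domain is also where active non-muscle myosin II binds and inhibits Dbl-family GEFs. Either fragment can compete for myosin and liberate endogenous GEFs. Her intended blocker may therefore increase signaling, so she cannot read its phenotype as a loss of Tiam1 function.

**2. What should she calculate from the lysates?**

She should calculate (active/total GTPase with fragment) ÷ (active/total GTPase with tag alone). The tag-only denominator matters most, because a mutant baseline conceals shared activation. She should assay both Cdc42 and Rac1, since fibroblasts may respond through Rac1. Comparable rises at equal expression point to a noncatalytic mechanism.

**3. How can she tell whether myosin is involved?**

Reports are mixed, so she must test her own cells. She can immunoprecipitate endogenous Tiam1 through an epitope outside the DH domain and look for less myosin IIB per unit of Tiam1. Blebbistatin, initially 50 µM for 30–60 minutes, should mimic the GTPase activation. Agreement would support displacement without proving that it came first.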